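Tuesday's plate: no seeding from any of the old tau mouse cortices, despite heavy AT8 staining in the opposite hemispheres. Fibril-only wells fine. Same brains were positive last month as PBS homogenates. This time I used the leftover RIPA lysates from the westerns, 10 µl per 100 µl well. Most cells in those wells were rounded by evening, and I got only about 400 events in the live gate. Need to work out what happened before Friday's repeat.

I almost certainly killed the cells with RIPA. At roughly 1 in 10, the wells got about 0.1% NP-40 or Triton, plus deoxycholate and SDS, enough to damage membranes and disrupt lipofection. Clearing the lysates may also have removed seeds, so these negatives tell me nothing about the brains.

For Friday:

1. I'll use last month's PBS homogenates, or sonicate fresh 10% homogenates and spin gently.
2. I'll repeat last month's dose, plus two threefold dilutions.
3. I'll run fibrils with and without 10 µl RIPA to confirm the cause.
4. I'll check morphology that evening and aim for 10,000 live singlets at harvest.

If only lysate remains, I'll spin it at 100,000 g for an hour, wash the pellet and sonicate it in PBS. Any saved RIPA pellets deserve the same wash.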